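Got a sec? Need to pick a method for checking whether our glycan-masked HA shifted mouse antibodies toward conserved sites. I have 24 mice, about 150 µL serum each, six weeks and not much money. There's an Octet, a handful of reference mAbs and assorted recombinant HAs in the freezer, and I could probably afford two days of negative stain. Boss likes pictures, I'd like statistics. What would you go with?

I'd run ELISAs and Octet competition on every mouse, then spend the microscope days on a few illustrative samples. That gives you statistics and your boss a picture, whereas 150 µL is marginal for individual EM and two days won't comfortably cover 24 mice.

In the first two weeks, run ELISAs against the masked HA, its unmasked parent and three or four increasingly distant HAs, plus a stem-only or chimeric HA if you have one. Start at 1:100 with threefold dilutions, budgeting 25 µL per mouse. Use antigens with different tags and trimerization domains from the immunogen, or antibodies to those will masquerade as breadth. If you can't, preabsorb with an unrelated protein carrying the same tags.

In weeks three and four, load unmasked HA on the Octet, block with serum at about 1:20 to 1:50, and measure how much reference mAb still binds relative to naive serum. Pick mAbs against the stem, a conserved head site and the region you masked, if available. Pilot on pools and budget 40 µL per mouse. Competition ELISA is a cheaper substitute if sensor costs or serum background become a nuisance. Either way, blocking can also come from antibodies bound nearby.

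Choose one primary endpoint beforehand, such as the ratio of heterologous to parental titer, and compare masked and unmasked groups with a Welch test on the log ratios. Assuming twelve per group, you can detect a difference of roughly 1.2 standard deviations. Show absolute titers too, because masking can improve the ratio just by suppressing head responses.

For the pictures, pool 50 µL per mouse within each group and make Fab while the Octet work runs. Incubate about 0.5 mg with 10 µg of unmasked HA overnight, run SEC and stain immediately. Image both pools on the first day, then use the second for the same pools on a heterologous HA, which shows where the cross-reactive antibodies land. Book week five, leaving week six for processing.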